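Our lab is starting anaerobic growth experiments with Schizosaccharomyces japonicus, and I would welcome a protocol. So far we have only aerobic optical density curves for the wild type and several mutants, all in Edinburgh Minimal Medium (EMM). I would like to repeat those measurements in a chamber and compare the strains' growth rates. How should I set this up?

Begin by finding out whether EMM supports your wild type in that chamber. The species substitutes hopanoids for sterols, so you need not add any, and near-aerobic rates are possible in EMM at 37 °C. Experience with EMM is mixed between labs, though. The evidence for failure is thin and no cause has been identified, so check at the temperature you will actually use.

Prepare aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES). Transfer each into its own oxygen-purged medium in the chamber and let it finish exponential growth. Only then inoculate your measurement flasks. With direct inoculation, leftover sterols and unsaturated fatty acids could make an unsuitable medium look adequate.

Keep aerobic flasks of both media alongside. Anaerobic YES is your positive control, and S. pombe is your negative control. If S. pombe keeps multiplying in the chamber, suspect oxygen.

If EMM sustains growth, use it. If the wild type grows everywhere except anaerobic EMM, choose YES or buffered, supplemented yeast nitrogen base, both of which have been tested. Then passage the mutants likewise and compare exponential slopes of log optical density against time.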